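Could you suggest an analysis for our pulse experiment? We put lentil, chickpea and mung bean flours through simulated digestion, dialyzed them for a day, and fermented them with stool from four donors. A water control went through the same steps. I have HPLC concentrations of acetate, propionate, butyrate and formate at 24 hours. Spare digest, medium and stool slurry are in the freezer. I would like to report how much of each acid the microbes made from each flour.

The usual approach is to subtract the water control at 24 hours, but that credits the microbes with any acid the flour brought along. Acids can remain in a digest after long dialysis, and the water control contains none of that contribution. An acid that started high and fell could therefore look produced.

You need a starting value for each flour. If you saved supernatants at inoculation, run those. Otherwise, assay each frozen digest, the medium and each donor's slurry. Multiply each concentration by that component's volume fraction in the culture, and add the results to estimate C(0). Do this for the control too, and never let one pulse stand in for another.

For every vessel and acid, calculate ΔC = C(24) − C(0), and then take ΔC(flour) − ΔC(control) within each donor. Report the uncertainty and the baselines, labeled as estimates.

Evidence on how much acid survives dialysis is thin, so let these assays decide. Simple endpoint subtraction is adequate only if the starting differences prove negligible beside your effects. Next time, sample every vessel immediately after inoculation.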